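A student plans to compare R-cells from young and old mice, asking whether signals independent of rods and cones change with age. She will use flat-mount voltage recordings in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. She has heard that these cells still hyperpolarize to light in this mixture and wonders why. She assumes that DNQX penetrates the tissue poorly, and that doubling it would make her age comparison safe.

**1. What causes the hyperpolarization, and is her explanation right?**

The mixture leaves the OFF pathway partly active. The transients at light onset and offset become much smaller than in L-AP4 alone, but a modest hyperpolarization lasts through the step, and some cells burst when the light goes off. This leak depends largely on GluK1 kainate receptors, probably those at the synapse between cones and OFF bipolar cells. That does not show that penetration is at fault, and neither extra DNQX nor longer exposure is established as an equivalent fix. The selective antagonist ACET, at 1 μM, removes most of the leak.

**2. How could this mislead her about aging?**

Her measurement would contain rod or cone input along with any signal she wants. If OFF input weakened with age, older cells would hyperpolarize less, and she might conclude that a depolarizing signal from melanopsin or gap junctions had strengthened. Switching to population spike recordings would not settle the matter, because voltage can change without detectable firing.

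**3. What should she do?**

She should build 1 μM ACET into the experiment and, since outcomes differ among labs, check its effect at both ages.

First, she records in control medium, in L-AP4, and then with D-AP5 and DNQX added. At each stage she gives 15-second steps from about 11 to 13.5 log photons/cm²/s. She measures the last five seconds against baseline along the lower voltage envelope, which limits contamination by spikes, and examines the period after offset. The leak appears as a hyperpolarization of nearly constant size across intensities.

Next, she repeats the series about ten minutes later. She then adds ACET and records again, keeping some cells of each age in three drugs equally long to account for slow wash-in or rundown. Any response unchanged by ACET needs another explanation and is a candidate for the signal she wants. Finally, she compares young and old mice using the recordings made in all four drugs.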